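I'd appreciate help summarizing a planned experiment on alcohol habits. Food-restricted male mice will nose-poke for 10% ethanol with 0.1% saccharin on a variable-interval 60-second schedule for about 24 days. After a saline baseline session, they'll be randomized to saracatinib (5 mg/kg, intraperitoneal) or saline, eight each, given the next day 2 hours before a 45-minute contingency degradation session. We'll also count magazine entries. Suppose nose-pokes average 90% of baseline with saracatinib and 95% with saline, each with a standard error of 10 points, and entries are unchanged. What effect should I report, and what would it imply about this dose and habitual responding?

Goal-directed mice poke less when poking stops earning ethanol, so responding at 90% and 95% of baseline suggests that both groups stayed habitual. The difference is 5 points, with a standard error of about 14. Could eight mice per group hide an effect? A modest one could be missed, but a clear return of goal-directed control, such as responding halving, lies outside the confidence interval. Unchanged magazine entries argue against sedation.

Report a saracatinib-minus-saline difference of −5 percentage points (95% confidence interval roughly −35 to +25). A single 5 mg/kg dose, given 2 hours before testing, did not detectably reduce habitual responding for ethanol.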